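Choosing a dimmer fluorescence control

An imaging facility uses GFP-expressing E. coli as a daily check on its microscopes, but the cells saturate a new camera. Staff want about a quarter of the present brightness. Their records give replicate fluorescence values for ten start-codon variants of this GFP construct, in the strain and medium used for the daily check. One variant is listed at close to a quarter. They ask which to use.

Use the variant listed at about a quarter. Start-codon values become unreliable when they are transferred to a different coding sequence, where strengths can change severalfold and trade places despite identical upstream DNA. Such a transfer calls for randomizing the new gene's start and screening its output. The facility's records, however, describe the very gene, construct and conditions that it will use, so they already measure the quantity wanted. No new screen is needed. Grow the recorded variant, confirm that its image falls within the camera's range, and adopt it.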